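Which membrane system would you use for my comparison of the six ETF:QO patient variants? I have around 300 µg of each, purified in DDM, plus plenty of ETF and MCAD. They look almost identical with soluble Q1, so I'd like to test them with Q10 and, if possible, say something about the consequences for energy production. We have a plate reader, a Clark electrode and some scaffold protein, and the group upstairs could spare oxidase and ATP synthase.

I'd use proteoliposomes containing Q10 and excess quinol oxidase, assuming upstairs has bo3. ETF:QO then has to reduce its natural substrate within a bilayer, while the oxidase recycles the small quinone pool.

Start with PC, PE and cardiolipin at 8:1:1, dried down with about 10 nmol Q10 per mg lipid. Use 10 to 20 µg ETF:QO per 2 mg lipid and remove detergent with Bio-Beads. Follow oxygen consumption with roughly 50 µM octanoyl-CoA, 0.5 µM MCAD and 2 to 5 µM ETF. Optimise with wild type, and check that halving ETF:QO halves the rate, or another step could mask the defects.

Compare three independent reconstitutions, normalised to incorporated ETF:QO, since poor membrane binding may itself be the phenotype. Then vary Q10 from about 2 to 20 nmol per mg to expose weaker quinone handling.

For energy production, co-reconstitute wild type and the most interesting variants with oxidase and ATP synthase before removing detergent. Adding ETF:QO in DDM to finished vesicles supports respiration but can impair ATP synthesis, probably through proton leak. Check each batch's coupling by driving synthesis with DTT/Q1. Read ATP by luciferase, with an FCCP control. Yields from acyl-CoA can be low, so titrate octanoyl-CoA towards millimolar levels, rechecking coupling. This shows their capacity to support ATP synthesis in your system, although ETF:QO may be less limiting in mitochondria.

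Keep nanodiscs for follow-up binding or spectroscopy, as they cannot hold a proton gradient. If the variants still look alike, compare flavin content and activity after incubation at 37 to 40 °C, because many patient variants are mainly unstable.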